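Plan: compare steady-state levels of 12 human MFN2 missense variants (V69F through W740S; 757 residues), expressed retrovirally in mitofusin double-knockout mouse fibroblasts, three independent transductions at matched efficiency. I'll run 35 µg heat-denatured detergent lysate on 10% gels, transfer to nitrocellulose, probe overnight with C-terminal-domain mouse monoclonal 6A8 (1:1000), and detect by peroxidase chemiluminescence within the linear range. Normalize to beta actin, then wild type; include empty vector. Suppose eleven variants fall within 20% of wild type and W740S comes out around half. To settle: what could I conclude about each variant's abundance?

Your blot measures the amount of MFN2 multiplied by how well 6A8 binds it, so comparing variants assumes equal binding. That is usually safe for a point mutation, but here the one low variant changes residue 740 of 757, inside the region your antibody recognises. After denaturation, binding depends mainly on a short stretch of sequence, and tryptophan is often a major antibody contact. Replacing it with serine could weaken binding enough to halve the band with no change in protein.

The epitope may lie elsewhere in the domain, and losing a central contact would often remove most of the signal. However, only a twofold loss is needed, and a peripheral contact or partial affinity loss could provide that. Real destabilisation of the C-terminal helix is also plausible. Both explanations predict a reproducible half-strength band, and neither actin normalisation, linear detection nor the empty vector can separate them.

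Differences in viral dose worry me less. With matched efficiency and three independent transductions, a consistent twofold shortfall in just one construct is unlikely.

You can conclude that the eleven variants have roughly wild-type steady-state abundance in these lysates. Substitutions outside the C-terminal domain should not affect recognition on a denaturing blot, and for any inside it, a normal band is unlikely to reflect two effects that happen to cancel. For W740S, you can report only about half the 6A8 signal, with its abundance unresolved. Run the same lysates with an antibody whose epitope is well away from residue 740, such as an N-terminal one, and compare W740S with wild type. If it is again about half, the reduction is real. If it matches wild type, the mutation impaired 6A8 binding.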